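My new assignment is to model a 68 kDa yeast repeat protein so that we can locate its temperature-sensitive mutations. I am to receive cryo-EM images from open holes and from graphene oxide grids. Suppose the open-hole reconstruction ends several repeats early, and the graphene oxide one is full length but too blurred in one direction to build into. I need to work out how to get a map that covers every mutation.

My instinct is to shelve the open-hole images, but a short reconstruction only tells me what most particles look like. Human kinesin-binding protein also looks short in unsupported ice, yet about one particle in five is whole, and those supply the orientations that graphene oxide lacks. That is unproven for my yeast protein, though looking costs only computing time.

I need the original extraction, including everything rejected during cleanup. I'll take out the big classes showing the short form and rerun 2D classification on the remainder with a higher class count, giving rare shapes room to separate. The graphene oxide averages will show me what a full set of repeats looks like. Any crisp, full-length class stays, even if it holds few particles.

The deciding question is whether those classes show new directions. If so, I'll pool them with the whole particles from graphene oxide, then verify that resolution is more even and the last repeats remain distinct. If not, I'll accept some loss of signal and request a trial at 30–35° tilt, which can help at this mass.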